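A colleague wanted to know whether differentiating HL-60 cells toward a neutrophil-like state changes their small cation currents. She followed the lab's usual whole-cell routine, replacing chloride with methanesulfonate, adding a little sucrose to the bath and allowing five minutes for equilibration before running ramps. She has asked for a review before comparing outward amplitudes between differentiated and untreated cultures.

These amplitudes cannot yet be called cationic. In primary neutrophils, equilibration with the pipette itself activates volume-regulated anion channels, and mild hypertonicity does not stop it. Even bulky gluconate permeates, so methanesulfonate cannot be presumed inert. She should repeat the comparison using amphotericin perforated patch, or keep 100 µM NPPB in the bath after verifying that it leaves her target alone. HL-60 cells may behave differently, which she can check by restoring bath chloride at matched free divalents and corrected voltages. Larger outward currents would expose an anion contribution.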